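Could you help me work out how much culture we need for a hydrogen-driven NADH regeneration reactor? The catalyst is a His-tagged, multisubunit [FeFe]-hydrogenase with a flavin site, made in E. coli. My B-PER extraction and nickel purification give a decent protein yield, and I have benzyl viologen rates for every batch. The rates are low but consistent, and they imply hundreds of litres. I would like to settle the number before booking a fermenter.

Hold the booking, because your estimate may be tens of times too large. Culture volume equals required activity divided by the product of specific activity and milligrams recovered per litre. Detergent extraction can wreck specific activity while still delivering protein, and consistent batches may simply share that loss.

1. Divide one pellet between B-PER and sonication. Give both portions 1 mM DTT and 2 mM FMN, saturate the buffers with nitrogen, and flush cells and extracts with argon. This handling can keep the enzyme active through sonication.
2. Pulse the sonicated portion at about 20% amplitude in five-second bursts with equal rests. Keep the tip submerged and the sample below 10 °C, and stop when protein release levels off.
3. Purify both promptly and compare rates per milligram. Support for sonication comes from a single complex, so let your comparison decide.
4. After checking resin compatibility, test whether fresh dithionite slows activity loss.
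5. Size the culture from the better preparation, using its NADH formation rate under reactor conditions with any required partners. Viologen reduction does not establish that reaction.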